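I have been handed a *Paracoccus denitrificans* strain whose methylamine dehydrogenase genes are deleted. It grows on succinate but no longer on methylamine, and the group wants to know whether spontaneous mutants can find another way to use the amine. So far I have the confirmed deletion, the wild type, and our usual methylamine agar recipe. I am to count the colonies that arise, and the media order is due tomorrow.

Our recipe suits the enzyme we removed. A stand-in could need far more methylamine, so the right mutant might sit on that agar without growing. I will order plates at one, two and five times the usual concentration, extending or trimming the series to the wild type's tolerance. Each gets about 10⁷ washed cells and at least eight days. If they stay blank, I will exhaust that range before plating more cells. I don't know that any substitute enzyme exists here, so a negative report will name the concentrations tested.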